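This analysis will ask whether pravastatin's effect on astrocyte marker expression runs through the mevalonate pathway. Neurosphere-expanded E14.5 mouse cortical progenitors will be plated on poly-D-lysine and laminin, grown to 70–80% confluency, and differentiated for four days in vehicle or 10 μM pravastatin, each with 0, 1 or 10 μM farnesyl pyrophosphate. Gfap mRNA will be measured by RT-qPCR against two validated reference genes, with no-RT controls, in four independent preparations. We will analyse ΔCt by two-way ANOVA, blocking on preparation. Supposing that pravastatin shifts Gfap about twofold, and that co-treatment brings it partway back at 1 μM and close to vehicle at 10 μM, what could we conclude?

Pravastatin inhibits HMG-CoA reductase, and farnesyl pyrophosphate enters the pathway downstream, so it should reverse effects caused by depletion of itself or its products. Because it is charged and labile, too little might reach the cells over four days. That would make a failed rescue ambiguous, but it cannot explain a successful one. A graded return to near vehicle levels would itself indicate that enough had been delivered.

A twofold shift is about one cycle in ΔCt. We will test whether that difference shrinks as farnesyl pyrophosphate rises, using the interaction term and the pravastatin-versus-vehicle contrast, with its confidence interval, at each dose. The groups given farnesyl pyrophosphate alone will distinguish true rescue from an independent, opposing effect on Gfap.

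With that interaction supported, we would conclude that pravastatin changes Gfap mRNA in these cultures largely through inhibition of the mevalonate pathway, by limiting farnesyl pyrophosphate or products made from it.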